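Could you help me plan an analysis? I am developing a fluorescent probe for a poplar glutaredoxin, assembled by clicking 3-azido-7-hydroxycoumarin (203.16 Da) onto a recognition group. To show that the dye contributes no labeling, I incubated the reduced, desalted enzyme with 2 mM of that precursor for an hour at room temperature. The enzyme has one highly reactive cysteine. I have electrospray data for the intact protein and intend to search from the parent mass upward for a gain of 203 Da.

That search could wrongly declare the protein untouched, because it misses both likely products. A reactive thiol can attack an aryl-type azide without copper or alkyne, expelling nitrogen to form a sulfenamide. Here is my plan.

First, deconvolute on both sides of the reduced parent. Look for unmodified enzyme at 0 Da, the sulfenamide at 203.16 − 28.01 = +175.15 Da, and sulfur loss at −32.06 Da. Keep the last distinct from dehydroalanine at −34.08 Da.

Second, run vehicle-only enzyme and enzyme whose thiol was blocked before treatment. Neither should show these shifts if the azide and free thiol are responsible.

Third, reacquire with gentler source settings. If the −32 Da signal shrinks while the adduct grows, fragmentation is probably hiding some modification.

Fourth, test the dye using the corresponding aminocoumarin. Your precursor carries a reactive group that the finished triazole lacks.

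The precedent covers only one unusually reactive cysteine and a different coumarin, so use a time course at 2 mM to learn how much of your enzyme reacts.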